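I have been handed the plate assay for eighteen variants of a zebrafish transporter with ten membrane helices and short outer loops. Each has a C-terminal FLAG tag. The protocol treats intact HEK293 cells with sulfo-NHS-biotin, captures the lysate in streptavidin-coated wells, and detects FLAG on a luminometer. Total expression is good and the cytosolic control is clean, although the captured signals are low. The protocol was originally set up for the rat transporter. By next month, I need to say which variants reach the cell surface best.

What does a well actually count? It captures transporter only if an outside amine has reacted, so its signal is surface abundance multiplied by labeling efficiency, just as on a blot. A protein with inaccessible lysines could fill the membrane and still read low, with both my controls looking fine. The rat protein cannot vouch for this one: lipid-tagged human TMC1 labels well, while its mouse counterpart reaches the surface but labels weakly.

My first job is therefore to check this exact construct. On a predicted structure, I will discount extracellular lysines that are buried, against the membrane or salt-bridged. That explanation for weak labeling comes from modeling alone, so I will also compare a known surface-localized version with an ER-retained one. If exposed lysines remain, the variants leave them undisturbed, and those controls separate well, I can keep the plates.

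Otherwise, I will do the following.

1. I will coexpress EGFP-CAAX with C-terminal mCherry fusions of every variant and both controls. FLAG staining after permeabilization could substitute, once validated on the controls.
2. I will choose cells blind and take confocal sections with clear edges, holding acquisition and threshold rules constant.
3. For each cell, I will sum EGFP intensity in pixels where both channels exceed threshold and divide by all above-threshold EGFP intensity. This is the thresholded Manders coefficient.
4. I will set sample size from the controls' spread and rank means across independent transfections, calling differences within replicate variation ties.
5. I will isolate plasma membranes for the leaders and blot them, normalizing to Na/K-ATPase. Other organelles contaminate these preparations, so I need the retained control and an ER marker alongside.

Any variant supported by both imaging and fractionation stays, however dim its well. I will report broad groups, since fine ranking is unvalidated and overlap cannot prove insertion.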